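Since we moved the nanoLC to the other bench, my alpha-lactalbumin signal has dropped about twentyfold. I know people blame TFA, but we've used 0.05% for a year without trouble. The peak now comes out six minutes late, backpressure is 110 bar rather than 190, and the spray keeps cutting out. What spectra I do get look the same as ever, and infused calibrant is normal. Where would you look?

Look for a leak between the pump and column, probably a fitting loosened or capillary cracked in the move. Low pressure, late elution and intermittent spray all suggest reduced column flow. Your TFA and mass spectrometer look innocent.

Run the system leak test, or cap successive connections working from the pump to find where pressure stops holding. Nanoliter leaks often evaporate unseen, so dry fittings prove little. Depressurize, then remake the suspect joint, recutting or replacing damaged silica.

If it holds pressure, purge both pumps, since air from the move is the next suspect, then check the check valves. With the voltage off, measure outlet flow using a calibrated capillary.

Once you are back near 190 bar, realign the emitter and confirm retention and signal with a standard.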